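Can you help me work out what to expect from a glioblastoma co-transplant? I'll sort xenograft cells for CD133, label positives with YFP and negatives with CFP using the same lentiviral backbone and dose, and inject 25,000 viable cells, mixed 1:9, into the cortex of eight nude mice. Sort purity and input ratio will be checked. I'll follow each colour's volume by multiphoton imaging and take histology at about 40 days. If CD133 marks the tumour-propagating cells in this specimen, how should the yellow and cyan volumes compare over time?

Each graft begins with 2,500 yellow cells and 22,500 cyan cells. Assuming similar cell sizes, yellow needs a ninefold relative expansion, or just over three extra net doublings, to draw level. If only the CD133-positive fraction sustains growth, that is readily achievable within 40 days. The label is inherited, so descendants remain yellow even after losing CD133.

Transduction or fluorescent protein expression could alter growth and distort the comparison. However, both populations receive the same backbone and dose, and CFP and YFP are closely related proteins that impose similar burdens. Integration effects are also spread across many founder cells. To produce a crossover by itself, labelling would have to create a greater than ninefold cumulative advantage for one colour, which is unlikely.

Some positive cells will also contaminate the negative fraction. At an illustrative 1 per cent, there would be 225 cyan positive cells against about 2,500 yellow ones. That could sustain a little cyan growth but would not reverse the outcome. Parity would require roughly 11 per cent contamination, which the purity check would reveal.

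If CD133 marks the propagating cells, cyan should dominate the earliest images at roughly 9:1, then persist, grow slightly or decline while yellow expands and overtakes it. As a rough illustration, a net yellow doubling time of four to six days with static cyan gives a crossover at two to three weeks, plus any engraftment lag. By about 40 days, imaging and histology should show predominantly yellow tumours with a small cyan minority.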